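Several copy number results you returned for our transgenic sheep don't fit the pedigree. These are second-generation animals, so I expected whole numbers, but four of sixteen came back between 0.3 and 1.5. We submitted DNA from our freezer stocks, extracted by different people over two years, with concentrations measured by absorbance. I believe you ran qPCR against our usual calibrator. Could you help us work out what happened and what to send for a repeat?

The likeliest explanation is variable DNA quality. Second-generation animals shouldn't be mosaic, so you're right to expect whole numbers. Salt, phenol or haem carryover and degradation can affect the transgene and reference assays unequally, especially against a calibrator extracted differently. Absorbance also counts RNA, so some reactions may have had too little DNA, although the reference gene should correct modest loading differences.

We'll first review the replicates, reference Cq values and calibrator used. Late reference amplification in those four would point to low input, degradation or inhibition. We can then run a dilution series, since an inhibited sample should move towards its true value when diluted.

For the repeat, please send fresh ear notches, frozen or in ethanol, from the four animals, two that gave expected results, a wild type and the calibrator animal if available. If you prefer to send DNA, extract everything together by one column method and supply about 1 µg at 20 to 50 ng/µl, measured fluorometrically. Include the old aliquots, pedigree and original tissue types, and flag any twins, as blood chimerism occasionally gives real fractions in sheep.

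If fresh samples still give intermediate values, we'd move to digital PCR with a second reference gene. Please hold breeding or culling decisions on those four until then.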